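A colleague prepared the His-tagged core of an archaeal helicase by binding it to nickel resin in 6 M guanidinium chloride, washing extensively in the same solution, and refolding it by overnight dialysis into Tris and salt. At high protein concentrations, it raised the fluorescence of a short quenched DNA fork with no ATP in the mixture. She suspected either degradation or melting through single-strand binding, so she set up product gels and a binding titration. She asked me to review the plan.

Her plan is the right one. The extra explanation I consider for a result like this is fuel that arrived with the enzyme. A core purified in its folded state can apparently hold nucleotide through a column and a night of dialysis, although the evidence is limited. For such a preparation, I would compare A260/A280 across constructs, extend the dialysis and retest the ATP requirement first.

This protein, however, was washed thoroughly while unfolded in 6 M guanidinium chloride. Unfolding dismantles the nucleotide pocket, the wash carries off whatever it held, and her refolding buffer supplied no replacement. Further dialysis to remove nucleotide would only delay her.

She should proceed with the gels, removing protein from the samples before loading. Shortened strands on a denaturing gel would indicate a nuclease. Intact, separated strands, together with a signal that tracks single-strand binding in the titration, would favor passive melting. For the native gel, an unlabeled trap strand in the stop solution will limit reannealing, and a protein-free lane will show whether the trap opens the fork by itself.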